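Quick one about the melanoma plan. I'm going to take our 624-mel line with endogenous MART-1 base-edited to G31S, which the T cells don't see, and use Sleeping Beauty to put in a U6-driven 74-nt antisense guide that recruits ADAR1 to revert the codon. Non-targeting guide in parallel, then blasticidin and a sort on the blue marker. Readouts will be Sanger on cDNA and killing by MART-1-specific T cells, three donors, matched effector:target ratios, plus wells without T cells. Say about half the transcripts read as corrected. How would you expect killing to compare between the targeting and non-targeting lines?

I'd expect clearly more killing of the targeting line with all three donors, while the non-targeting line stays near background.

ADAR1 converts the adenosine in the serine codon to inosine, which the ribosome reads as guanosine, restoring glycine 31 within the HLA-A2-presented epitope. With half the transcripts corrected, roughly half the newly made MART-1 should carry the recognisable sequence.

Is half enough? It would fall short only if the parental cells were already close to the T cells' recognition threshold. However, 624-mel expresses MART-1 well and is a standard target for these T cells, and killing requires relatively few peptide-HLA complexes. A roughly twofold drop in antigen should leave substantial killing, possibly approaching that of unedited 624-mel, although lower-avidity T cells would feel it more.

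Sanger gives a population average, so 50% editing doesn't mean that only half the cells can be killed. After selection and sorting, most cells should express the guide and contain a mixture of corrected and uncorrected transcripts, with the weakest editors most likely to survive. Both lines go through the same transposition and selection, and the wells without T cells account for any difference in growth or viability.

Normalise each line to its own wells without T cells and compare within donors. The absolute killing will vary by donor, but the gap should widen as the effector:target ratio rises, until killing of the targeting line plateaus.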